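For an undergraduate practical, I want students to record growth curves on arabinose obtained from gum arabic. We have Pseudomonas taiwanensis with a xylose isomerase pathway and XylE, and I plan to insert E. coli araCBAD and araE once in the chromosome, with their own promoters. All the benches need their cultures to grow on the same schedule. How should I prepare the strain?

Insert araCBAD alone. Your strain already takes up enough arabinose, and even one copy of araE under its own promoter brings long, inconsistent lags that would wreck your timetable. Excess AraE protein could be responsible, or import might outrun metabolism. Without that gene, growth begins promptly.

Not every lab gets the same result, so before term, grow at least two clones with araE beside two without at the class's arabinose concentration. Track lag and growth rate separately for up to a week. Give students the araE-free strain unless the other performs better.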